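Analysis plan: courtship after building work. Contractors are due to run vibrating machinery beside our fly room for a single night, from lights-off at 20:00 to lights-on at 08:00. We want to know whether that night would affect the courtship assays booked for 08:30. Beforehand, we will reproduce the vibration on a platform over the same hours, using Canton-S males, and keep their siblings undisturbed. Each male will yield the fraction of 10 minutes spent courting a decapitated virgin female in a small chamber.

The exposure will run from 20:00 to 08:00 as proposed. An overnight schedule misleads when it is used to ask whether sleep loss in general affects courtship. Canton-S males court roughly normally after shaking from lights-off to lights-on, although they court less when the 12 hours start four hours later, and far less after 16 hours. Our question concerns one disturbed night followed by a morning assay, so extending the exposure would model something these flies will never experience.

Undisturbed siblings are the only controls needed, because we want the net effect of the vibration, however it comes about.

Males will be assigned to groups at random, tested side by side at 08:30 and scored blind. We will report the difference in mean courtship fraction with a 95% confidence interval, taking the smallest drop that would matter to the booked assays as our margin, fixed in advance. We expect little change. If the interval excludes a drop that large, we will keep the booking, and otherwise we will move it.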